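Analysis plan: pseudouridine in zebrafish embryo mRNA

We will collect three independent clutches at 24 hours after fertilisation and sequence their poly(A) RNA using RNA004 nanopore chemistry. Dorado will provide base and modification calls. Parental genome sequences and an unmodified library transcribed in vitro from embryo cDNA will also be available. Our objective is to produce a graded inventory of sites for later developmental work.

The primary measure will be adjusted occupancy: modified reads divided by valid reads, minus the false-positive rate of the site's centred reference 9-mer in the unmodified library. Both libraries will share one model and set of thresholds. Valid reads are reference matches classified as modified or canonical. Non-variant sites with at least 20 such reads and 20% adjusted occupancy will be retained and ranked.

U-to-C mismatch will not be an inclusion criterion, because RNA004 often shows very little even at fully modified positions. C calls will not count as modified, since polymorphism and mismapping also generate them.

Sites with marginal coverage, low-complexity context or another putative modification within five bases will be graded uncertain. Those with high mismatch but little Dorado signal will be tested separately. The highest grade will require independent support, such as chemical mapping of stage-matched embryos. Agreement between clutches will be reported but will not suffice.

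Because outcomes elsewhere are mixed and performance at partial occupancy is unestablished, the analyst must check priority sites against matched modified and unmodified oligonucleotides.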